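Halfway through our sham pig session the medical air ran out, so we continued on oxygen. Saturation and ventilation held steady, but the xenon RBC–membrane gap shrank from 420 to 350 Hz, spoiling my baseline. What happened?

Most likely the oxygen really moved the RBC peak. In pigs, unlike humans, it shifts toward the membrane peak as PaO₂ rises, apparently even at full saturation, though the mechanism is uncertain. Your 70 Hz, about 2 ppm at 3 T, is plausible for that switch.

- Check each peak against the gas peak. The RBC should have fallen while the membrane barely moved. Check any blood gases and temperature records too.
- Closer peaks are harder to fit. Check signal and linewidths, then refit averaged spectra from each period with independent phases.
- Pure oxygen also promotes atelectasis, which can change lineshapes while saturation looks normal. Look for dependent collapse, recruit and rescan.

To confirm, scan on your usual mix, on oxygen, then back again, allowing about 20 minutes each and measuring PaO₂ before each scan. Reversal suggests a direct oxygen effect, while needing recruitment suggests collapse. For this pig, use only the pre-switch baseline, including for the RBC-to-membrane ratio, which oxygen can raise.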